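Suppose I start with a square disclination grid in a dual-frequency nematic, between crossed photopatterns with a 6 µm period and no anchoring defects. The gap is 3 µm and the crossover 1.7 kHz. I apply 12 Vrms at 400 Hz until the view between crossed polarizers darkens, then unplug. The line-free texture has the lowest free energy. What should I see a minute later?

Best answer: You are using the appearance of a driven system to predict where it will settle. Having a lower-energy state available doesn't ensure arrival there, and traces of the starting state probably steer it back. Your darkness shows only that most of the director is vertical. Expect inconsistent outcomes, sometimes with islands of square grid, which could mislead you into thinking the grid is the stable texture.

A 400 Hz drive alone doesn't erase dependably, and extra volts are no sure cure. Start at 5 kHz and 8 Vrms, and glide down to 1 kHz over tens of seconds. Around crossover, the director fluctuates strongly and the lines fragment. Remain below crossover until the cell is mostly vertical and line-free, then unplug. Look without polarizers after relaxation: a few domain boundaries are acceptable, but periodic patches call for a slower sweep.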